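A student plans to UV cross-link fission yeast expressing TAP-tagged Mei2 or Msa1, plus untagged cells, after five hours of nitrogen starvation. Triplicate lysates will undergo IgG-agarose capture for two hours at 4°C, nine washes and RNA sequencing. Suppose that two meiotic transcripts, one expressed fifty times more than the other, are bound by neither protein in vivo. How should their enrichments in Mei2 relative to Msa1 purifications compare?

I start with what the reads measure, which is each transcript's share of the RNA surviving capture and washing. An unbound transcript gets there by sticking to agarose, IgG, the tag or captured protein. That carryover should be roughly proportional to its concentration, so I expect the abundant transcript to give about fifty times more reads, other things being equal.

Could that make it look like a Mei2 target? It could in a ranking of raw counts, but the same fiftyfold factor appears in the Msa1 purification and cancels in the ratio. Even if Mei2 were generally stickier, both transcripts would rise together. To separate them, Mei2 would have to prefer one after lysis, and that non-covalent association would have to survive nine washes. I cannot exclude this, but abundance alone supplies no such preference.

I also wonder whether the two strains contain the same amounts of these RNAs, since both proteins regulate sexual differentiation and a tag could impair either. That would require a real functional defect affecting the two transcripts differently. Nothing here suggests one, and both strains receive identical starvation. Input RNA would readily confirm the match.

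I therefore expect the two transcripts to have about the same Mei2-to-Msa1 enrichment, near one and with no fiftyfold difference. Their shared value could shift if genuine targets occupy more of one library, but both should sit with the other unbound RNAs. The rarer transcript will simply have the noisier ratio.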